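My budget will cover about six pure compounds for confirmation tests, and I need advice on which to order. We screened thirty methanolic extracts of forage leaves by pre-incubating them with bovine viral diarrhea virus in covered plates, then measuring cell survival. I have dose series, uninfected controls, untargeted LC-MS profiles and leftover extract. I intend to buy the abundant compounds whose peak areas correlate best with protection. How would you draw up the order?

Hold the order until you know how much protection still needs explaining. Your virus is enveloped, and leaf extracts usually contain the chlorophyll product pheophorbide A. Around 0.1% by mass can be enough to make an extract strongly protective, even in covered plates. An abundance filter would miss it, while your correlations could favor inactive compounds that happen to accompany it.

Make authentic pheophorbide A your first purchase. Use it to calibrate HPLC at 650 nm and determine each extract's pigment mass fraction. Then assay up to twenty concentrations, concentrated around the steep region, in three independent experiments matching your screen's virus, cells and light exposure. The effect has not held uniformly across laboratories. If you see none at the concentrations your extracts supply, adjusting for it will change little.

Fit fractional protection to P(c) = c^h / (EC50^h + c^h), estimating the half-protective concentration EC50 and slope h. For every extract dose, compute excess = observed protection − P(dose × mass fraction).

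Judge each extract at its lowest strongly protective dose, provided the response is dose-dependent and uninfected cells remain healthy. A prediction close to 100% leaves no room to detect anything else, so dilute and repeat. Values below prediction may signal toxicity, and values over 100% may signal increased metabolism.

Keep extracts above 80% protection whose excess is significantly positive given measurement and prediction errors. Ten percentage points is a provisional noise allowance to refine from controls. Nearly pigment-free samples are compared with zero plus noise. If too many pass, favor greater excess, then lower effective dose.

Split the leaders between ethyl acetate and water, then fractionate, remeasuring pigment and excess at each stage because separation concentrates it. Build your order from identified LC-MS features enriched in fractions with excess over adjacent inactive fractions. Test those compounds individually, and be prepared for weak activity, since tannins, related pigments or synergy can also produce excess.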